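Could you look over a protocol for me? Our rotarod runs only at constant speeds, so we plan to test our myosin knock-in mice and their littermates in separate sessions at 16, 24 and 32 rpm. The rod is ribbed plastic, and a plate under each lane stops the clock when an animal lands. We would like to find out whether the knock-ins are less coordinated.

Most people would compare the plate times, but even at constant speed, mice can cling and ride around, so poor grip can masquerade as poor coordination. Ending trials at the first ride can hide that difference altogether.

In every trial, log the first full passive revolution, count all revolutions, and keep timing until the fall or cutoff. At each speed, compare genotypes before and after that first revolution, counting rotation-free trials entirely as walking. A shortfall beforehand fits impaired coordination. One arising afterward, with fewer revolutions, suggests less ability or willingness to hang on.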